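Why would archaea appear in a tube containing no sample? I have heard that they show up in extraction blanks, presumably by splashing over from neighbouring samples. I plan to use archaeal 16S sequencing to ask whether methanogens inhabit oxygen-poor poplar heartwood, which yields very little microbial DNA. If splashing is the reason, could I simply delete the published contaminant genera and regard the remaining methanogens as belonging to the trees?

Archaea do reach subsurface extraction blanks, but that alone does not identify the route. They might be laboratory contaminants, or might spread between tubes as you suggest.

Either way, a variant's reads equal the wood's contribution plus any introduced contribution. Deleting other genera changes neither term, so survival cannot establish origin.

To examine the second term, sequence field, extraction and no-template blanks with identical reagent lots and primers, and compare exact variants' unfiltered counts. Given comparable counts or missing controls, withhold residence despite the low oxygen. Accept recurring variants absent from all controls as probable heartwood inhabitants.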